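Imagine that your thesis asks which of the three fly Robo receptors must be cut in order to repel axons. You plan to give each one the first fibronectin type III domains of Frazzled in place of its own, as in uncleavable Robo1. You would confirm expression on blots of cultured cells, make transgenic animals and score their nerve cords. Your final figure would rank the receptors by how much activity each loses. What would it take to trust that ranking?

You would need each construct to reduce cutting while leaving the receptor otherwise in working order. For Robo1, this design is reasonable. For Robo2, you must find out. For Robo3, it fails in cultured cells: the fragments look just as they did before, and binding to the phosphatase RPTP69d drops below detection. RPTP69d ordinarily increases the proportion of Robo3 at the surface, and the chimera misses out on that increase. Your ranking could be comparing quite different defects.

I think the lost binding probably explains the lost increase. I would change my mind if restoring binding to the chimera left it just as unresponsive. As for the fragments, perhaps the cut falls outside the replaced region, or perhaps the protease accepts the new domains. Show me a clear fall in released ectodomain at equal surface expression, though, and I would lean toward a third possibility, that fragments made inside cells or after lysis are hiding a real change.

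So expand those expression blots. First, run every candidate beside its own wild type, with and without the relevant partner, which for Robo3 means RPTP69d. Second, probe the culture medium along with the extract. Third, test binding by co-immunoprecipitation. Fourth, biotinylate the cell surface and divide the receptor you pull down by the receptor in the input. A Robo3 candidate passes when it releases less ectodomain, holds on to RPTP69d and still shows the surface increase.

Where might you get one? Start by trying to pinpoint the cut, with truncation standards or mass spectrometry. Change or delete a few residues there, sparing the native domains where you can, and go through the four steps again. You could also try different swap junctions. Once you have animals, check cleavage in their nervous tissue.

Until a construct passes, leave Robo3 out of your ranking.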